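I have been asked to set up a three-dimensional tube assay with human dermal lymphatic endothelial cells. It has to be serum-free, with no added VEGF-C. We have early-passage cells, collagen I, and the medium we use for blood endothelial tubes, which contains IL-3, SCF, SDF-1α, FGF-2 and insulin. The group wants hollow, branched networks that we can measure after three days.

My instinct is to borrow our medium unchanged, but those five factors give lymphatic cells mostly cords, which seem to come apart. Excess contractility and regression signaling are suspected, though unproven. I need drugs that oppose regression in the very first feed.

I will set 2 million cells/mL in 2.5 mg/mL collagen for 30 minutes. The feed will be Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α. The additions that matter most are 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin. I will renew everything at 48 hours and fix at 72, by which time lumens should have opened.

A cord can pass for a tube from above, so I need CD31 confocal cross-sections as well as tube area at preset positions. The recipe rests mainly on one laboratory's images, so I will keep factors-only gels alongside. Filming from seeding will tell me whether their tubes never form or form and collapse.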